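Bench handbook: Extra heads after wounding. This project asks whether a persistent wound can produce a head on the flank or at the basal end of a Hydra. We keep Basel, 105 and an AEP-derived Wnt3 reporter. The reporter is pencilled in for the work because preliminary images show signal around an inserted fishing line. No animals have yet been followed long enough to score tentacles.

Start with Basel, or use 105, because strain can decide whether you get any heads. AEP upregulates Wnt genes too, yet yields essentially none, so the reporter's signal establishes only a wound response.

1. Amputate head and foot immediately before inserting the line, since existing organizers inhibit new ones.
2. For flank heads, impale the mid-column transversely for 12 hours. Withdrawing at once gives fewer tentacles.
3. For basal heads, thread lengthwise for 12 hours, then cut away the oral half. Left attached, the regenerating oral end suppresses the basal wound.
4. Record ectopic tentacles per animal four days after injury, which captures partial responses as well as whole heads.
5. Include transversely impaled Basel without head or foot as the positive control, impaled intact animals as the negative control, and an immediate-withdrawal group to isolate duration.
6. Test the reporter's parental stock alongside. If it fails while Basel responds, suspect background before technique. Strain evidence is thin and covers only transverse wounds, so pilot each geometry before fixing group sizes.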